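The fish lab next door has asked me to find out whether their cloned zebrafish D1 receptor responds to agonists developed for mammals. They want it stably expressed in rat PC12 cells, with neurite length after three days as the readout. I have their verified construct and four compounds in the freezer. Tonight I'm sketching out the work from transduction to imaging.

The receptor comes from a fish, but its ligand is still dopamine, and PC12 cells supply their own. D1 expression in this host can produce neurites without any added agonist, even in selected lines. A simple treated-versus-untreated comparison could make me call a working compound inactive.

The remedy is established for just one engineered line, and I can't assume the fish receptor shares its pharmacology. My first test is whether expression raises outgrowth above the parental level and whether an antagonist lowers it. I'll try haloperidol and SCH-23390 separately at 10 µM.

If there is an excess and haloperidol suppresses it, that drug stays in during selection, passaging and seeding. One day after seeding, I'll rinse it out well so the compounds can reach the receptor. From then on, 10 µM reserpine must be present to drain vesicular dopamine, or the unblocked cells would stimulate themselves again. At 72 hours, I'll take length per cell for each compound and subtract the vehicle value, both under reserpine. Before trusting any negative, I need a known agonist to restore growth in those conditions.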